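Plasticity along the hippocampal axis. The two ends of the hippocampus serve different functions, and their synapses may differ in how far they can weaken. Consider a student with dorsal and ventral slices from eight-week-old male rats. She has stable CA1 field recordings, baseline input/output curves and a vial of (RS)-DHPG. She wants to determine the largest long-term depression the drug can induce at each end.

The conventional 100 µM reveals only around half of this capacity. Half-maximal depression requires roughly 120 µM dorsally and 70 µM ventrally, placing that dose on the steep part of both curves.

She should instead treat separate slices for ten minutes with vehicle or concentrations from 10 µM to 1 mM in roughly threefold steps, adding 3 mM dorsally. She can then fit Hill curves and compare their maxima, provided each region's two highest doses give similar depression. Dorsal LTD should level off around 1 mM, although sparse evidence makes her own plateau check essential.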